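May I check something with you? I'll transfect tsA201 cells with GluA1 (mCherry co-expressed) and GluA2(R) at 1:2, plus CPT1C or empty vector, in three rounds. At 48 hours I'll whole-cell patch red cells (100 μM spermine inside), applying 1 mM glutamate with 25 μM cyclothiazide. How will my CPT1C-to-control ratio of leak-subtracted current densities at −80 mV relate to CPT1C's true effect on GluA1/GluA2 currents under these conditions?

Let's write the ratio on the board and ask what else could differ between its top and bottom. Both groups share agonist, cyclothiazide, voltage and selection marker, so those largely cancel.

Receptor composition need not cancel. If GluA1 homomers carried much of the current, and CPT1C favoured them, we would be measuring the wrong population. They conduct more than heteromers, and spermine blocks them little at −80 mV. But GluA1 assembles preferentially with GluA2, we have a twofold excess of GluA2 DNA, and co-transfected plasmids usually enter the same cells. Homomers should therefore be a small minority, while GluA2(R) homomers pass very little current. Our spermine also gives us an easy check at positive voltages, where heteromers remain nearly linear and GluA1 homomers rectify strongly.

Next, red fluorescence doesn't prove that a cell received CPT1C, and cells lacking it would pull our ratio towards one. If, roughly, one in ten missed it, a true doubling would read as 1.9-fold. We would need poor co-transfection to lose the effect.

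Series resistance doesn't cancel exactly either, because larger currents lose more driving force. With roughly 1 nA in controls and 5 MΩ uncompensated, a doubling again reads as about 1.9-fold, and ordinary compensation reduces that error.

So we should expect your ratio to be a good estimate of CPT1C's true fold effect on GluA1/GluA2 current density under these conditions, perhaps slightly closer to one. Near-linear current–voltage curves in both groups would confirm the receptor identity.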